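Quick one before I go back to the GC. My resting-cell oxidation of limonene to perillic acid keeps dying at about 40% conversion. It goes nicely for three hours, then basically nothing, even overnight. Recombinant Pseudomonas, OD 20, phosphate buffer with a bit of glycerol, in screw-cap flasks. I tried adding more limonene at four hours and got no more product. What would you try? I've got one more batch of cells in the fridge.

My first bet is that the cells have run out of glycerol, and with it the NADH supply for the initial hydroxylation. Oxygen depletion in those capped flasks is a close second. Since extra limonene did nothing, substrate loss alone is unlikely. Before using the last batch, check the stalled broth's pH and, if possible, residual glycerol.

Then use part of the batch for small parallel reactions, perhaps 2 mL each, including an unchanged control with your usual headspace ratio:

1. Supply 50 mM glycerol and top it up at three hours. Continued production points to cofactor regeneration.
2. Fill to no more than a tenth of the vessel volume, shake hard and open briefly every hour. If this helps, oxygen was limiting. Replace any limonene lost on venting.
3. Use 100 mM phosphate at pH 7.5 and readjust as needed. Acidification slows the cells and makes perillic acid more toxic.
4. Add neutralized perillic acid at the start, at the concentration where you normally stall. A poor initial rate means product inhibition, which calls for buffer exchange or an anion exchange resin.
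5. Supply limonene in a 10 to 20% phase of dioctyl phthalate or hexadecane, which reduces both membrane damage and evaporation.

I'd also run one combining the first three changes, as that is your best shot at a good result straight away. Sample at one, three and six hours and overnight, and run these soon, since the cells will lose activity in the fridge.

When the control stalls, spin it down and resuspend it in fresh buffer with glycerol and limonene. If it restarts, the medium or headspace was the problem. If it doesn't, the cells or oxygenase are damaged, so use the remaining cells at about 25 °C with the organic phase, adding them in portions.

While you're at the GC, look for perillyl alcohol and perillaldehyde. A buildup would put the bottleneck in the later oxidations.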